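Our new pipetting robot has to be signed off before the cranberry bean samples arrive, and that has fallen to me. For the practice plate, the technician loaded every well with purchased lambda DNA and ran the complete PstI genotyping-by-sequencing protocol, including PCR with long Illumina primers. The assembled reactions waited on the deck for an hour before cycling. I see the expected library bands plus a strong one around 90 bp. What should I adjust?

Most people would first treat this as primer dimer and chill the setup, and I agree. The exception I know involves total bean DNA, whose mitochondrial fraction can give a similar band that warrants Triton X-100 depletion and two-step cycling at 72°C. These wells held only lambda, so there was no mitochondrial template to copy. I'll cool the deck, shorten the wait, use a hot-start enzyme and rerun with a water blank. If the band persists, I'll titrate the primers down. The bean samples will get their own check.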